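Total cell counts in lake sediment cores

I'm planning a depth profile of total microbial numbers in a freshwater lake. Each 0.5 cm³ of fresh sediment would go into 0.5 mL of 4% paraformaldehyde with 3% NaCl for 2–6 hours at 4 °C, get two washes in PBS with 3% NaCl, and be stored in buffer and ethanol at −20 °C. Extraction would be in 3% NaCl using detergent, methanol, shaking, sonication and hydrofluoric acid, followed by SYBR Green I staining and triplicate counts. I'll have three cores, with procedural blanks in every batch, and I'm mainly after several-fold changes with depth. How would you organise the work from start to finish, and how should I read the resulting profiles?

Let's follow a freshwater cell into the fixative. Mixing with sediment dilutes the salt to roughly 1.5–2%, so the cell loses water within seconds while formaldehyde begins cross-linking it. Could that lower our counts? Salt mainly shrinks walled cells, and a shrunken cell still contains stainable DNA. By the 3% washes, it is fixed. To fake a several-fold trend, salt would have to destroy most cells at some depths and spare them at others, which is unlikely.

After cold storage in ethanol, our cell must come off its grain and be seen among debris. Some cells will be missed, and recovery can vary with texture. Moderate variation won't erase several-fold changes, though a step exactly at a clay layer would merit a recovery check.

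So we can keep the plan. We section the cores promptly, sample their interiors, fix immediately for a consistent time and save parallel material for water content. We pellet thoroughly at both washes, store, and extract in batches that mix depths and cores, each with its blank. We keep sonication and acid timing constant, using proper hydrofluoric acid precautions, then neutralise, stain with ample dye and count.

We subtract blanks, correct for dilution and plot each core on a log scale, per cm³ and per gram dry weight to show the effect of compaction. Several-fold changes shared by the cores and well above the blanks can be read as real changes in total abundance, most likely a decline with depth. Those totals include active, dormant and intact dead cells.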